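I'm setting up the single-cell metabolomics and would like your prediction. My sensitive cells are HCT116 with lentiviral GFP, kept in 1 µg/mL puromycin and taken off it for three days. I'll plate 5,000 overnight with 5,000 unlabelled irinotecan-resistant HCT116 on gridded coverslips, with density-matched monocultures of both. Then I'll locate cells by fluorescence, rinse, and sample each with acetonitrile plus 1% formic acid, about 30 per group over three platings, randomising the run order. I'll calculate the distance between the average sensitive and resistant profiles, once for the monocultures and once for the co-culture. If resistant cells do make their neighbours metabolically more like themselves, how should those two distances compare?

Let's draw two points for the monoculture averages and two for the co-culture averages. If resistant cells pull their neighbours towards their own metabolism, the sensitive point moves towards the resistant one.

Could GFP distort that picture? Expression and selection may shift some metabolites, but we use the same labelled line in both settings, with three days off puromycin. Any label effect is therefore present in both distances. To erase the comparison, it would have to swamp the resistance difference or block the response to neighbours, and neither is likely for ordinary GFP expression.

We might also mistake a sensitive cell that has silenced GFP for a resistant one, artificially narrowing the co-culture gap. That would require a sizeable dark fraction, which is unlikely so soon after selection and would be visible in the labelled monoculture.

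So we expect the co-culture distance to be smaller than the monoculture distance, using the same features and scaling for both. It should not reach zero, since overnight convergence will probably be partial and the label and sampling noise leave some separation. We should see the narrowing come mainly from the sensitive cells moving towards the resistant monoculture profile.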